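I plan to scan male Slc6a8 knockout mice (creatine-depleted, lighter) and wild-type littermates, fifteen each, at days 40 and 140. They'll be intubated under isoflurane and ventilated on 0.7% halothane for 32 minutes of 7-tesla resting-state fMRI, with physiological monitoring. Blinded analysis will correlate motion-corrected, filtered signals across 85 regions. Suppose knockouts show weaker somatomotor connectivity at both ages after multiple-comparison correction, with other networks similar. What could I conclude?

The signal starts as neural activity, so I first ask whether the same halothane dose sedates creatine-depleted mice more deeply. Their lower weight matters little, because inhaled anaesthetic equilibrates by partial pressure. Sensitivity could differ, but a shift large enough to weaken connectivity should also disturb other cortical and thalamic networks, and probably the monitored physiology. A selective deficit at both ages makes that unlikely to be the main cause.

Activity then becomes a blood oxygenation signal. Smaller mice could be overventilated, changing carbon dioxide and vascular responses, but that too should act broadly, and ventilation can be scaled to weight. Finally, motion correction and filtering leave some noise in the correlations, but residual movement should be small in anaesthetised, ventilated animals and has little reason to single out this network twice. These steps also discard fast activity, so the final number describes slow, shared fluctuations.

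I would conclude that Slc6a8 loss in males reduces somatomotor functional connectivity under light halothane, with the deficit present by day 40 and still evident at day 140. I'd report the physiological readings by genotype alongside it. The scans would not establish lost anatomical connections, or whether the cause is brain creatine depletion itself or a consequence of reduced muscle function.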